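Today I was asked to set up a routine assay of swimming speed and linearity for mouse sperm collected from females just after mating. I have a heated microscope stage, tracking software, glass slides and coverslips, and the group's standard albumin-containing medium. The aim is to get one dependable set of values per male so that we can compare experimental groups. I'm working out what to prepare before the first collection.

These sperm will have been through ejaculation, whereas the standard albumin recipe was designed for epididymal cells. I should expect most to cling to glass by the head regardless, with their tails still beating. If half stayed pinned throughout a recording, my mean straight-line velocity would roughly halve.

Filtering them out could leave an atypical subset. Waiting won't rescue me either, since many remain stuck for hours in capacitating medium and those released are hyperactivated.

So the surface comes first. I'll dip warm, clean slides and coverslips into molten 0.5–1% agarose in water, drain and dry them, assemble them with roughly 100 µm spacers, and rehydrate with 37°C medium.

That recipe is only general practice, so I must test it against bare glass with a divided fresh ejaculate. Epididymal cells would reassure me falsely. Counting both brief and continuous attachment, I want around 10% at most, with vigorous tails. Failing that, I'll look for bare patches or try poly-HEMA.

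Once it passes, I'll film promptly on a fixed schedule, measure the free tracks and log each male's attached fraction.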